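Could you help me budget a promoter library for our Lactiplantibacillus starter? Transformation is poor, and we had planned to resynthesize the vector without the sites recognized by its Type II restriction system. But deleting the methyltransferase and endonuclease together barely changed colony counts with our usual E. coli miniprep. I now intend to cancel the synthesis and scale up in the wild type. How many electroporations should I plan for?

Hold off cancelling. Losing the methyltransferase can derepress a nuclease that attacks methylated DNA, so your mutant may have traded one strong barrier for another.

Inactivate just the endonuclease, then divide that strain's transformants per microgram by the wild type's, using unprotected vector. A large ratio favours removing the sites.

Also give your existing mutant vector isolated from itself, the wild type and E. coli, with and without its methyltransferase restored. Preference for its own DNA, relieved by restoration, indicates a replacement barrier.

Then budget from your chosen vector's measured yield.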